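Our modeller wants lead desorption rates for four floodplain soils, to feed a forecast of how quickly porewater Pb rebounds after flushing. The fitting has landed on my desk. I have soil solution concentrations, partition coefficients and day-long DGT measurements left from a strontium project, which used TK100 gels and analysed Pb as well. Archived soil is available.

These numbers arise when a resin drains Pb from porewater and the solids replace some of it. TK100 also sends protons back, which probably dislodges Pb that would otherwise stay sorbed. A fit would credit that extra uptake to fast natural desorption, and the forecast would rebound too quickly. Uptake can be around three times that of Chelex, or nearer ten times with weak buffering, so no single divisor will rescue it.

Before fitting anything, I need Chelex deployments on the archived soils, with fresh solution measurements. I will obtain the mass M by multiplying eluate concentration by the summed gel and eluate volumes and dividing by recovery. Next comes cDGT = MΔg/(DAt), using diffusion layer thickness, diffusion coefficient, window area and time, respectively. The rates get fitted to R = cDGT/csolution from Chelex.

The old Pb values are only ceilings, even where R is below 1. The Sr data remain useful. Acidification is still an inferred cause, which I could test by comparing pH at a TK100 window with bulk soil pH.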